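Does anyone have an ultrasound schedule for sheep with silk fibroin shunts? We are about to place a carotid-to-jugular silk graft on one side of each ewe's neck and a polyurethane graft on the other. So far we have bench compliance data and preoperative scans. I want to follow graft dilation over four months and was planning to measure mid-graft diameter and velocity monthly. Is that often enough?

Go weekly and include both outflow veins, but reconsider the second graft first. In goats, shunts on both sides can choke both jugulars in about a month, causing brain edema severe enough to lose the animal. Engineered and synthetic conduits alike provoke that narrowing. Your first monthly scan could come too late, and a mid-graft view could miss it entirely.

I would place one shunt per ewe, assign material and side at random, and keep the remaining jugular intact. The operated vein may still narrow, but the head retains a healthy exit.

The goat evidence is slight, other groups' experience is mixed, and sheep may have different collateral drainage. If you must use both sides, check in a few ewes first, following them well past four weeks under agreed neurological humane endpoints. Have the brain examined if any dies early.

Should both veins narrow, protecting the brain comes ahead of graft measurements. Involve your vet promptly and scan more often, even if she is eating happily. A ewe that is dull, unsteady, blind, seizing, head pressing or swollen about the head needs emergency help.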